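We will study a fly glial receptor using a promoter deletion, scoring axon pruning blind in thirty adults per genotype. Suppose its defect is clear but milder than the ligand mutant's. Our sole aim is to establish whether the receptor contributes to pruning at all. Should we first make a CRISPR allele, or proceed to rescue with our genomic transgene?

Comments: A weakened gene can keep enough output to hide its importance. Thus draper Δ5 retains protein and spares most mushroom bodies, although a coding null affects all of them. Anyone proposing a redundant receptor would need a verified null first.

But that error requires an argument from the function that survives, and yours rests on the function lost. Leftover protein may well shrink your defect, but a clear defect that the gene rescues answers your question regardless. Go ahead with the rescue.

1. Raise wild type, mutants and mutants carrying the transgene together.
2. Score thirty of each, blind.
3. If pruning is restored, report that the receptor contributes.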